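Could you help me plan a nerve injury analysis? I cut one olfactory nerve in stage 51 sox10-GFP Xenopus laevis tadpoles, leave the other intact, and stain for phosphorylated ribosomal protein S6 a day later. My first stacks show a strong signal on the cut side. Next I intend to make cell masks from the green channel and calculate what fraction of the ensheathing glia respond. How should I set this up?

Make the masks from vimentin staining, because your fraction depends on finding the right cells. Even with anti-GFP, the reporter marks only a few round, largely superficial cells that remain unidentified. Your denominator would omit the roughly 300 fusiform cells that vimentin reveals throughout an intact nerve.

1. Fix for one hour, prepare 300 µm horizontal slices, and incubate with anti-vimentin at 1:250 for two nights at 4°C. Include phospho-S6 and nuclear stains.
2. In pilot animals, electroporate dextran into the nose about three days before fixation. Verify in cross-sections that vimentin-positive processes wrap axons, and compare with GFP, since other groups have had mixed results.
3. On each side, divide the number of phospho-S6-positive fusiform vimentin cells by all fusiform vimentin cells. Describe them as putative glia, because fibroblasts may also stain.
4. For the overall response, crop out the bulb, whose neurons stain regardless of injury. Divide summed, background-subtracted phospho-S6 in the cut nerve by that in the intact nerve.

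Macrophages, putative fibroblasts, and sox10-GFP-positive cells respond too, so that last ratio cannot be assigned to glia alone.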